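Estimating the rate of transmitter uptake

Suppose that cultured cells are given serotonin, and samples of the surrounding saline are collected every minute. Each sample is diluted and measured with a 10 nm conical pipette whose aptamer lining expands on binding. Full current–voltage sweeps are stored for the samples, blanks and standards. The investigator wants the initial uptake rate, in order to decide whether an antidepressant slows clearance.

Most analysts would first convert the largest current into concentration. Yet that branch may barely respond, making real uptake appear absent. Expansion lowers the lining's charge density and is thought to increase its permeability. These changes nearly cancel where current is high, whereas both raise it where it is low.

Instead, extract the low-branch current, normally near +0.5 V inside relative to bath, and confirm that it rises across the standards. Convert each sample's fractional change to concentration within the unsaturated range, correct for dilution, and compare initial slopes with and without drug.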